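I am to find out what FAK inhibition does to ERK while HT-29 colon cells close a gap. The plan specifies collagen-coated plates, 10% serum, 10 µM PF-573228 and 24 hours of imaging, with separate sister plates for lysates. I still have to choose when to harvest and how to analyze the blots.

Harvesting won't disturb the imaging, since the lysates have their own plates.

What gives me pause is predicting one signal from a block on its neighbor, when both have other connections. Such systems can absorb a disturbance or overcorrect, and their response can shift with time. If I look only for ERK to follow FAK downward, I could mistake a real increase for a failed treatment.

In Caco-2, another colon line, this dose can raise phospho-ERK within an hour and hold it up at 24 hours, despite lower FAK phosphorylation and slower movement. Nobody has established why. Results elsewhere are mixed, including decreases and no change, so for HT-29 I have only a suspicion.

To settle it, I'll harvest at 1 and 24 hours with vehicle at each time, blot phosphorylated and total forms of both kinases, and test the normalized ratios two-sided. FAK-pY397 will tell me whether the drug worked. If ERK changes direction between harvests, I'll add intermediate times and compare closure over those intervals.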